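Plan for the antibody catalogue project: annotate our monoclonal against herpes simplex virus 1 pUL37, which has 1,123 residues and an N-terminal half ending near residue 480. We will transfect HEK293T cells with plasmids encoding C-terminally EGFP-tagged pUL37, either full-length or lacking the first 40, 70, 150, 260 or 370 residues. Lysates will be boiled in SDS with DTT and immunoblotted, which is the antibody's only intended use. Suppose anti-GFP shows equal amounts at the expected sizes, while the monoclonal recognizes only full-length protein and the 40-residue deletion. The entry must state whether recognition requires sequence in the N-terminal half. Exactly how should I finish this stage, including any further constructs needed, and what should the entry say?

The signal survives removal of 40 residues and disappears with removal of 70, and every larger deletion agrees. I need to ask whether anything besides loss of required sequence could give that pattern. Poor expression, degradation and failed transfer are the obvious candidates, but anti-GFP shows equal amounts at the expected sizes. Because the tag is C-terminal, those bands also show that the truncated proteins were translated in frame to the end.

Could the deletions be misfolding an epitope that really lies in the C-terminal half? That would worry me for immunoprecipitation or staining. Here the protein is boiled in SDS with DTT, and a distant fold that survives this treatment, or reforms on the membrane only when residues 41–70 are present, is far-fetched. Even then, recognition would still require N-terminal sequence in the only assay we intend to use.

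Cross-reaction with EGFP or a host protein doesn't fit either. The four negative constructs carry the same tag in the same cell background, so they already provide that control.

What I can't claim is that residues 41–70 contain the whole epitope, since it could straddle residue 70. An isolated N-terminal fragment or a peptide would test sufficiency, and finer deletions would sharpen the boundary. But the entry asks only about requirement, which these deletions test directly, and the relevant interval lies hundreds of residues short of 480. No result from further cloning would change that statement.

I'll finish with the existing blots and make no further constructs. The entry should read: "Recognition of HSV-1 pUL37 on reducing, denaturing immunoblots requires sequence in the N-terminal half. Binding is retained after deletion of residues 1–40 and lost after deletion of residues 1–70, consistent with a linear epitope within or overlapping residues 41–70." I am confident in that annotation.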